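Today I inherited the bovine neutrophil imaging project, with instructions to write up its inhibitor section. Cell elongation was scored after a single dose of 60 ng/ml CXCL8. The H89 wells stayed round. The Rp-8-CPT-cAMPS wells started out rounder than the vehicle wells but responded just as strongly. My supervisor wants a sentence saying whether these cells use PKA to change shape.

The antagonist changed the cells before any chemokine arrived, so it is probably active. Stimulation might then supply enough cAMP to outcompete it. Even Gi-coupled signals can raise cAMP, as CXCL12 does in CEM T cells, partly via calcium. Whether that carries over to cattle neutrophils needs a direct cAMP measurement.

I'll repeat with 15–20 ng/ml CXCL8 and the same antagonist concentration, confirm that vehicle wells still respond, and see whether elongation above each treatment's baseline shrinks. Until then, I'll write "unresolved" and hold off calling H89's effect off-target.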